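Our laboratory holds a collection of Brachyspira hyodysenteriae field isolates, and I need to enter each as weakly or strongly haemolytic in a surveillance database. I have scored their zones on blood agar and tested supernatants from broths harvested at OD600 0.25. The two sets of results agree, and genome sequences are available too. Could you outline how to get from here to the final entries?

Your apparently weak isolates need a second harvest, from denser cultures, before you enter them. Strains differ in how their haemolysis depends on culture density. One that looks weak on agar and at OD600 0.25 can equal a strong reference at about 0.55, so your two results can agree and still mislead.

1. Grow independent cultures of each weak candidate, a strong reference and a known weak control. Harvest all of them at OD600 0.25 and 0.55, within about 0.05. Pilot growth curves will help you adapt these points to your medium and photometer.
2. Incubate the supernatants with washed sheep erythrocytes, including sterile broth and detergent controls.
3. Convert the absorbances to percentage lysis as 100 × (sample − broth)/(detergent − broth). If lysis saturates, dilute the supernatants and repeat.
4. Compare each candidate with the reference separately at each density, correcting for multiple comparisons. Weigh each gap against the spread of your controls.
5. Enter an isolate as weak only when it is clearly below the reference at both harvests. Enter one that catches up as strong in capacity, with a flag for density dependence. Candidates with only the early measurement remain unresolved.
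6. Map the labels onto a core-genome tree. Known European weak isolates mostly share one subclade, so give retesting priority to candidates outside it, and run a subclade member alongside them. Change an entry only when the assay supports it.

Little is known about how often isolates catch up, or why. The value of 0.55 is a working choice, so add a later harvest if activity is still climbing. If the database explicitly records haemolysis at OD600 0.25, your present data suffice for that narrower trait. Neither kind of entry tells users whether an isolate causes disease.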